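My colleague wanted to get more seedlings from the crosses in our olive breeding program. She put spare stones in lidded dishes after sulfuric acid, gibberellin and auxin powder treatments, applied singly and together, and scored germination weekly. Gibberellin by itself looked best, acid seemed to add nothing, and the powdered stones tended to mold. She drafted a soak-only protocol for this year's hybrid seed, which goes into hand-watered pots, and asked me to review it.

Her screen is useful for choosing doses, but it cannot justify deleting acid and auxin from a protocol for pots. Under a lid, stones stay wet and in contact with the hormone. In a pot, watering may carry gibberellin away unless scarification has let enough inside, and drying between waterings may curb mold on the powder. The soak alone could therefore do no better than untreated seed while the rejected combination wins. This explanation is untested, and I cannot say that olive behaves this way.

Before risking hybrid seed, she should pot up six groups of roughly 70 spare stones: untreated, acid only, gibberellin only, auxin only, acid with gibberellin, and all three. Acid exposure must be calibrated for olive and followed by neutralizing, washing and drying. The soak comes next, and the powder goes on after the stones dry again.

She should use her usual mix and watering, count for at least two months and longer while emergence continues, and compare live seedlings per stone with a binomial model. Only then should she remove a step.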